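Two inducible counterselection cassettes that perform alike in Streptococcus mutans can differ a thousandfold in its relative S. gordonii. In these Xyl-S/fst-sm cassettes, xylose switches on a toxin that stops unedited cells from growing. In S. gordonii, the version with the XylR(A7T) repressor cuts colony counts about a thousandfold, while the XylR(A7S) version gives essentially no selection. Both select strongly in S. mutans, so choosing a cassette by its performance in the original host can mislead. Allow for complete failure when you move one.

The single differing repressor residue is a possible cause. That it acts by changing how tightly XylR represses is an untested explanation, and a second mutation, acquired during PCR or in the new host, could instead be responsible.

For markerless editing in S. mutans, S. gordonii or S. sanguinis, use the fst-sm XylR(A7T) cassette, called IFDC4, and select on 1% (wt/vol) xylose. Confirm the exact allele by sequencing the whole cassette after transfer, because these cassettes can pick up unplanned mutations. In other species, compare several variants in the target strain.

If your strain or locus is new for the cassette, check selection before attempting replacement. Insert it at the intended site and plate dilutions of several independent clones with and without 1% xylose, alongside the cassette-free parent and a known working strain. Proceed with a clone that grows normally without xylose and drops roughly a thousandfold or more with it, a reasonable working target. If none does, rebuild the cassette independently, then try another variant or selection method. This check detects failure but does not identify its cause.

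The thousandfold gap is established in S. gordonii DL1 at spxB. In S. sanguinis SK36 at the same locus, A7T selects about a thousandfold and A7S only about fiftyfold. Even A7T is not dependable everywhere. In practical experience, it fails at galK in SK36, as does a parE toxin cassette, although A7T works at galK in the other two species.

No allele comparison is needed at brsRM in S. mutans UA159, UA140, CL1 or JF243, where either sequence-verified fst-sm cassette works. Nor do you need one for A7T at spxB in DL1 or SK36, or for further edits from a frozen intermediate clone that already selects well. When the cassette, strain and locus are a proven combination, go ahead. Otherwise, measure selection before relying on it.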